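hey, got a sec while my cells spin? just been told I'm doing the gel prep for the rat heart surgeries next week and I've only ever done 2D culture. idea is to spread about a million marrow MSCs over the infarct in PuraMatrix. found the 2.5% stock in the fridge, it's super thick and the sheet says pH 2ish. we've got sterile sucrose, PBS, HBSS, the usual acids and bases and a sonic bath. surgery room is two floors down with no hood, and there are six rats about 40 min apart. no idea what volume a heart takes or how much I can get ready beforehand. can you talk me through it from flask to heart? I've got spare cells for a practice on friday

I'd use 80 µL of 0.8% gel per heart, mixed at the table. Don't neutralize it: base makes clumps and increases cell death, and sonicating those gives gel that slides off the heart. With cells in HBSS, it sits at pH 4 to 5, which MSCs tolerate for an hour, and sets gradually in place.

1. The day before, sonicate the stock for 30 minutes. In the hood, combine 520 µL stock with 280 µL 30% sucrose. Spin out bubbles and refrigerate 50 µL aliquots.
2. Harvest in two batches, three rats each. Keep 1.2 million cells per tube in medium on ice.
3. About 15 minutes before each application, wash one tube in HBSS in the hood, resuspend to 50 µL in the same, and carry it down capped.
4. Once the surgeon has blotted the heart, gently mix cells with one room temperature aliquot using a sterile wide-bore tip. It stays pipettable for about 20 minutes.
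5. Spread 80 µL dropwise over the infarct and border.
6. Wait a minute or two. Body fluids should neutralize it.

On Friday, rehearse on warm, moist chicken breast, including the stairs and longest cell wait. Run live/dead staining at 10 and 60 minutes, aiming above 80%. If it runs, try 50 µL or 1% final peptide, but no stronger, as that costs viability. If viability is poor, compare against unmixed cells to separate waiting from gel damage. Bench adhesion can mislead, so confirm labeled cells remain on a beating heart an hour after closing. Bring spare aliquots, and check the volume and that pilot against your animal protocol.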